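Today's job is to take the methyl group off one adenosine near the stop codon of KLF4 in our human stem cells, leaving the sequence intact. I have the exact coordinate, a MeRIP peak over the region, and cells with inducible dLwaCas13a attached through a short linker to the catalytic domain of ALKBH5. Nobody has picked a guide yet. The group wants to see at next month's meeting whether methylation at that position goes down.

Where the guide sits will decide this. My instinct is to keep the A out of the duplex, because ALKBH5 likes single strands, but for this editor I have to cover it. Even a near miss may remove nothing, and the comfortable distances people use with other Cas13 fusions tell me nothing about mine.

I'll take the A with 14 bases before it and 13 after, make sure that 28-mer occurs nowhere else, and reverse-complement it. Nobody knows whether the centre is best, so I'll try two staggered versions that also span the A. The evidence for such a tight limit is thin, and one guide just alongside will let me check it.

After a day's induction I'll use SELECT, the single-site elongation and ligation qPCR, since MeRIP blends neighbouring marks. I'll report 2^(−ΔΔCt), referenced to an unmethylated KLF4 position and uninduced cells. More product means less m6A, though I shouldn't expect it all to go. I'll believe the edit if it exceeds anything seen with inactive H204A or a non-targeting guide.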